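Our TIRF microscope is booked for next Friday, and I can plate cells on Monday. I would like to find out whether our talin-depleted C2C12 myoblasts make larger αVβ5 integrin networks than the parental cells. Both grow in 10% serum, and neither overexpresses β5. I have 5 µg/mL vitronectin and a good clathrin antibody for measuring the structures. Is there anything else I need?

An image of these networks records whatever has assembled by fixation, and only the part your antibody labels. On vitronectin, myoblasts show focal adhesions first, small plaques at around four days, and networks by about ten. On fibrillar collagen I, networks are there within three days without added β5. This isn't an equal-footing comparison, and vitronectin might deliver earlier, but I wouldn't stake your booking on it. As for labeling, your clathrin antibody will light up only about a fifth of each network.

You therefore need rat-tail collagen I and antibodies to αV, stonin1 and vinculin. On Monday, neutralize the collagen on ice, spread it very thinly so that the cells stay within TIRF range, and set it for 30 minutes at 37 °C in 5% CO₂. Plate both lines equally on the wet coating, with a β5 knockdown control.

Fix on Thursday, at 72 hours. Trace the interconnected αV and stonin1 structures that lack vinculin, then work out what proportion is clathrin-positive. Use the full traced area to decide whether talin depletion enlarges the networks.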